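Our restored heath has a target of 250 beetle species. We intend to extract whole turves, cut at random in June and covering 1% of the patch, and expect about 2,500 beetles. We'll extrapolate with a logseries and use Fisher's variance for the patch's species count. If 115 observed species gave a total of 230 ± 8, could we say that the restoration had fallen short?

You needn't worry about traps favouring active species, because you are extracting whole turves.

What concerns me is a verdict resting on narrow limits around a number that is half inference. When those limits are worked out as if everything had been inspected, the doubt about the uninspected part vanishes from the arithmetic, and a target can be excluded without good evidence.

Your ±8 comes from Fisher's variance saturating at α ln 2, with the diversity parameter α near 25. It takes no account of the 99% of the heath left uncut, and could get a successful restoration declared a failure.

At that coverage, even exactly logseries abundances give a standard error about three to five times larger. Go back to your species count s, beetle count n, turf area a and patch area A. For the total S, take U = S − s, ω = aα/n, x = a/(a + ω) and X = A/(A + ω), so that

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

You would get a standard error of 16. Report about 199 to 262 species, assuming the model, and say that the survey cannot tell whether the target was met.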